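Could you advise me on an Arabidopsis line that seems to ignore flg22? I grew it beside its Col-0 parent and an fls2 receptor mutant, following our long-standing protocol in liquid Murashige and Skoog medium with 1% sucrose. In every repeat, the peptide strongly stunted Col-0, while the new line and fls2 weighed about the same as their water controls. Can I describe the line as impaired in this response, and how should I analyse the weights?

Weights like these arise when flg22 signalling slows growth in one genotype and fails to in another. Sucrose can produce a similar pattern in poppy by masking inhibition, so it needs testing when the assay moves to a new species. Your plants are all Arabidopsis, however, and the line's own parent responds in this medium. Keep your protocol.

Compute 100 × (1 − mean treated weight / mean mock weight) per genotype and repeat. Test the genotype-by-treatment interaction on log weights, blocking by repeat. If it supports the difference, report impaired growth inhibition.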